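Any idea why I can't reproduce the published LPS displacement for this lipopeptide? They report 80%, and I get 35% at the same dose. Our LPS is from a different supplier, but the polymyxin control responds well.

The LPS is my best bet. Polymyxin binds most preparations strongly, so it can look fine while a weaker binder shifts considerably.

1. Your LPS may differ in chain length, purity or counterions, changing the binding sites per microgram. Match their strain, chemotype and purification method.
2. The conditions may differ. Match salt, pH, and LPS and probe concentrations, especially checking for competing magnesium or calcium, and confirm how they defined 100%.
3. You may have less lipopeptide in solution than you think. Correct for peptide content and use fresh stock in low-binding plastic.

Run full curves of lipopeptide and polymyxin on both LPS sources side by side. If theirs restores 80%, you have your answer. If neither does, ask the authors for some of their peptide, and meanwhile report potency relative to polymyxin.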